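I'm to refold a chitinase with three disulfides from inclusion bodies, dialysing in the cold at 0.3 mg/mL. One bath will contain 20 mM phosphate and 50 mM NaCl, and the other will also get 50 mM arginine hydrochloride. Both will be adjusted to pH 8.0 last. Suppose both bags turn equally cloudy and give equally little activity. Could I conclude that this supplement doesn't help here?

I'll be resetting a solution after putting in the ingredient under test. When an ingredient works partly by shifting its surroundings, resetting them can make it look useless. That requires a substantial shift to undo.

Arginine free base would supply one. It takes this buffer to about pH 10–10.5, which may help prevent aggregation, so titrating back could hide a benefit. With that bottle I'd need an untitrated portion for comparison.

Mine is the hydrochloride, though, which doesn't produce the rise. My final adjustment will be a small trim, with no alkalinity to lose. I'll dissolve everything, bring both baths to 8.0, and read equal results in the ordinary way: 50 mM arginine hydrochloride gives this enzyme no detectable help under these conditions.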